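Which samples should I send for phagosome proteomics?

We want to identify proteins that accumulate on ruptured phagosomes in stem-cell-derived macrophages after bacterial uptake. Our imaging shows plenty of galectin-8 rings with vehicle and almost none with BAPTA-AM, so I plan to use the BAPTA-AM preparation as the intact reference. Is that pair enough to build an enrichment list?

Best answer: Check that your reference is intact before paying for mass spectrometry. BAPTA-AM can block the local Ca²⁺ signal that galectin-8 recruitment appears to need, so you could be comparing two ruptured populations.

Stain both conditions for galectin-3, which still labels damage under chelation. Count its compartments independently, subtract matched bacteria-free counts per cell, and keep galectin-8 as a separate response. If galectin-3 persists or increases, choose another reference, because your list could reflect calcium dependence instead of rupture. If it falls, verify retention of preloaded dextran, since galectin-3 mainly detects extensive damage.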